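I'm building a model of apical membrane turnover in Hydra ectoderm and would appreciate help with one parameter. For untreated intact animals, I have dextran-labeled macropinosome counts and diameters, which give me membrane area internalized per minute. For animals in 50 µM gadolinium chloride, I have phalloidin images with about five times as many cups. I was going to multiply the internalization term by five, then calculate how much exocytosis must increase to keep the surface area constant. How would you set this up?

Keep the internalization term at its control value until you have measured cargo uptake under gadolinium. In intact Hydra, this dose markedly increases cups without detectably increasing filled macropinosomes after a 20-minute pulse. Your multiplier could create a fivefold exocytosis requirement that does not exist.

Cup abundance equals initiation rate times lifetime. Membrane internalization equals initiation rate times the fraction that close times area per vesicle. Stalled or abortive cups can raise abundance without removing more membrane.

To measure the term, pulse treated and control intact animals in parallel with 5 µg/ml pHrodo dextran for 20 minutes. Wash, relax in 2% urethane and image immediately, because urethane is cytotoxic. Use at least three independent preparations of about ten animals per condition, nesting animals within preparations. Feed the vesicle counts and diameters into your existing calculation.

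If cups and cargo disagree, film both to score closure, and try a pH-insensitive dextran to reveal poorly acidified vesicles. Existing uptake evidence is limited, so run the model with modest changes on either side of control as well.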